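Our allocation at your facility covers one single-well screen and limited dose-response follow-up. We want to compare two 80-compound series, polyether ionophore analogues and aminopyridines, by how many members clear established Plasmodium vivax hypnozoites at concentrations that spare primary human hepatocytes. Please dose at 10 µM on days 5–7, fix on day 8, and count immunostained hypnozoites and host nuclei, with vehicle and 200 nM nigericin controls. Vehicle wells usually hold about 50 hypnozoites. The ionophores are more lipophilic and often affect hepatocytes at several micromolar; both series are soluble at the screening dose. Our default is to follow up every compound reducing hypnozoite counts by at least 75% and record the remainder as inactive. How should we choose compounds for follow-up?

The comparison requires each well to say something about selective clearance. Counting noise is not the main obstacle. With about 50 hypnozoites per well, sampling variation is roughly seven, so an inactive compound should rarely fall to 12 or fewer. Precipitation is excluded by the stated solubility. Slowly cleared parasites may still stain on day 8, and nigericin cannot validate every mechanism, so the result will describe clearance within this interval.

The harder issue is that a hypnozoite can disappear because it was killed or because its hepatocyte died and washed away. The ionophores often affect hepatocytes at several micromolar, so many could pass the 75% threshold at 10 µM through host loss. The default would then spend the limited follow-up disproportionately on toxic wells.

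Rejecting wells with few host nuclei looks like the remedy, but it introduces the opposite error. An analogue that clears parasites at 200 nM and kills hepatocytes at 5 µM is exactly what you want, yet at 10 µM it looks like an indiscriminate poison. Your nigericin control, used at one fiftieth of the screening dose, shows how plausible that potency is. Normalising to surviving nuclei cannot recover the missing window. Because this ambiguity falls mainly on one series, either rule could distort the ranking.

Dose-response testing would resolve it, but the allocation is unlikely to cover a large share of 80 ionophores. The single screen is better spent below their usual toxic range. This will miss some weaker analogues, although those needing several micromolar are also the least likely to spare the host.

I would therefore screen the ionophores at 1 µM, keep the aminopyridines at 10 µM, and follow up compounds giving at least 75% reduction with host nuclei within the vehicle range. Treat wells with host loss as unresolved, giving them the remaining follow-up at lower doses. Report confirmed selective compounds as a minimum for each series, alongside the unresolved count, with negatives labelled inactive only at the dose and time tested.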